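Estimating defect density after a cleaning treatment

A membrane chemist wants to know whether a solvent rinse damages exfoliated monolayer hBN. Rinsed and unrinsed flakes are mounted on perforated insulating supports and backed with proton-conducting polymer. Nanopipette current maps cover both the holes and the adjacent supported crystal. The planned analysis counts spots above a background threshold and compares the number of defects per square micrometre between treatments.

A spot count may measure wrinkling as well as damage. Over holes, strained rims and wrinkles can be active without defects. Over solid support, a wrinkle may also conduct if its cavity reaches a hole, probably because water inside carries protons to the polymer. One such channel, coarsely sampled, could resemble a string of pinholes.

Before counting, acquire atomic force microscopy height and adhesion maps after coating, extending them to neighbouring holes. Set the threshold from settled currents on flat supported crystal, away from ridges and rims. Then register current against morphology and follow every active ridge to its ends.

Classify supported spots on ridges leading to holes as probable channel transport. Examine unconnected supported spots for leakage or damage. To compare treatments, divide the number of isolated hotspots in featureless regions over holes by the area of those regions, judging hotspots against the normal current there. Report rims and wrinkles separately.

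Supported channels rest on few observations, and their reach is unknown. A fixed exclusion distance around each hole therefore cannot replace tracing.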